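A yeast geneticist would naturally assume that a library knockout behaves like a new one. However, the library strain may withstand overnight drug treatment that kills a fresh knockout, probably because repeated culturing has favoured mutations that compensate for the missing gene.

Similarly, deleting a second gene can appear to cure a heat-sensitive mutant when the cells have actually recovered their unstable protein, possibly through a mutation selected as they grew. Independent isolates can agree and still mislead, because all face the same pressure.

In each case, unexpectedly good growth may mean that cells have evaded the condition under study.

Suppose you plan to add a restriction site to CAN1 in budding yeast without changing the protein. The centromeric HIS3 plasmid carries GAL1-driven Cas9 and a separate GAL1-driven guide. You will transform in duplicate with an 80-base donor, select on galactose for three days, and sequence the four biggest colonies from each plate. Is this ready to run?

This plan also trusts vigour under a handicap, namely nuclease expression and break repair. Recombination between the two promoters probably supplies the escape, removing part of the editor while preserving HIS3. The biggest colonies will tend to be unedited, making the design look faulty. Like the independent isolates, your duplicates can mislead together. Fresh transformants offer no protection, so change the picking.

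1. Count GAL1 promoters on the map. With two, favour small colonies even for a silent edit. With one, size is not a known guide to editing.
2. Plate sparsely and incubate for four to five days at 30°C.
3. Pick eight to twelve small, isolated colonies, adding several large ones for comparison if the vector is untested.
4. Amplify from outside the donor arms, digest to detect the site, and sequence clean positives.
5. Remove the plasmid and check growth against the parent. Lasting slowness suggests another cause, such as a petite mutation.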